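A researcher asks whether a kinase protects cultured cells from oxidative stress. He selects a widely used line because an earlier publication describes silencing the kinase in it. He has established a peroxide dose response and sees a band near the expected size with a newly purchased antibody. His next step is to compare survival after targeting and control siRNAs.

The choice of line rests on one publication and an unvalidated band.

**Why is that insufficient?** Antibodies can recognize other proteins, and published fold changes hide how faint the control was. If the kinase is absent, any survival change is probably off-target.

**How should he choose the line?** He should take untreated controls from several unrelated RNA-seq studies and compute 1,000,000 × kinase value / protein-coding total. Where the modest housekeeping gene TBP is well detected, values consistently under about one part per million outweigh the publication and favor another line.

**What must be true before he starts?** Expression must be clear in his own cells under assay conditions, which overrides public data because stocks differ and peroxide might induce the gene. He needs intron-spanning qPCR with positive, no-reverse-transcriptase and no-template controls, expressed as 2^−(Ct kinase − Ct TBP). Cts in the mid-thirties or at least five cycles after TBP are rough warnings. His antibody must also distinguish positive from negative lysates. Without clear expression, he should switch lines.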